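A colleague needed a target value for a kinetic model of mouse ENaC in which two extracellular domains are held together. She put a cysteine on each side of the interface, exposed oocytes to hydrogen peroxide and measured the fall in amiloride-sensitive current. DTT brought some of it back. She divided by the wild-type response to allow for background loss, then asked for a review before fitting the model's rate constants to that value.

The fit should wait, because its target may be inflated. Peroxide can inhibit through an unpartnered engineered cysteine, which wild type cannot reveal. DTT does not repair that loss, so her incomplete recovery deserves attention.

She should test wild type, both singles and the double, first checking for existing bonds with 10 mM DTT for two to five minutes. Fresh cells, wild type first, then receive 1 µM copper sulfate for about 40 seconds, a wash and one minute of DTT. This can link the pair without harming the controls, although it is established for only one pair. She needs a wash-resistant, DTT-reversible change in the double alone.

Other cells receive 0.045% peroxide for three minutes, wash for one and DTT for two, to expose lasting damage in the singles.

With R as the fraction of amiloride-sensitive current remaining, linking inhibits by approximately 1 − (R_double × R_wildtype)/(R_single1 × R_single2). She should fit the value from the reagent that perturbs the controls less, allowing in her model for incomplete linking.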